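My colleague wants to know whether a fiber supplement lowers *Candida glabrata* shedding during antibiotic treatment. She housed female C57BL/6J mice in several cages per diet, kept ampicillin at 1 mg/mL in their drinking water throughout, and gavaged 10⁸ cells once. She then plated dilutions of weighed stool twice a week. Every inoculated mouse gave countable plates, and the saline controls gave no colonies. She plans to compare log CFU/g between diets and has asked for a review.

Her plan is sound. Antibiotics become a problem when the question concerns yeast living among undisturbed gut bacteria, because even one drug disrupts competitors and could hide a fitness defect. Such work should begin with a pilot on plain water and sensitive plating. A single gavage of 10⁸ cells can give three weeks of cecal carriage near 10³ CFU/g, but that evidence comes from one facility. Untreated mice elsewhere can clear the yeast within days, for unknown reasons, so each lab must check for itself.

Her question, however, is about shedding during antibiotic treatment. The disturbed microbiota is the condition she means to examine, and her plates are countable. She should keep the ampicillin and proceed.

For each sample, she should calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × stool mass in grams). She can then compare the log values between diets, allowing for shared cages and repeated sampling, and note that all inoculated mice stayed positive. Her conclusion will apply to ampicillin-treated mice, as she intended.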